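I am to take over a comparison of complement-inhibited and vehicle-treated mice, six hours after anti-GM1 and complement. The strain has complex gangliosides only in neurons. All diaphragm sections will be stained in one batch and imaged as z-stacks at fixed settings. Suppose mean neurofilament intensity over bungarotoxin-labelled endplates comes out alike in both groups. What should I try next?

Batch variation is the obvious worry, but everything will share one staining run. I am less comfortable inferring wholeness from brightness, because a durable label keeps shining when its carrier no longer holds it together. In roots, some fluorescent protein meant for an internal membrane network stays free and enters neighbouring cells, and its pattern gives it away.

My label needn't even move. After this injury, neurofilament can fragment in place and still stain, so damaged vehicle terminals would pass as preserved, hiding any protection.

I'll set criteria on separate injured and uninjured tissue, then have the stacks coded. For at least 100 endplates per mouse, picked by bungarotoxin alone, I'll record normal, fragmented or absent staining. My primary outcome will be each mouse's percentage of terminals with continuous branches, with fragmented ones counted as injured.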